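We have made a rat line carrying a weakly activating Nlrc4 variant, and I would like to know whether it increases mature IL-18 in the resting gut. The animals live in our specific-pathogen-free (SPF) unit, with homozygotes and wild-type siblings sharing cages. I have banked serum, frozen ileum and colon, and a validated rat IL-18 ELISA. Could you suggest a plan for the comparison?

Plan for germ-free rats alongside your SPF animals. Commensals induce intestinal IL-18 in both genotypes, which can bury a small mutant contribution even between cagemates. Without microbes, the wild-type background can nearly vanish while mutation-driven IL-18 persists. This reasoning rests on limited mouse evidence, so you will need to check it in rats.

Assay your banked samples first. If the tissues already differ in mature IL-18, detection needs no rederivation. Otherwise, treat the result as inconclusive, and use any serum elevation to justify the following work.

1. Have a gnotobiotic facility rederive heterozygotes and intercross them in isolators, verifying sterility by culture and 16S PCR. Allow several months.
2. Collect flushed, whole ileum and colon from age- and sex-matched rats of both genotypes in both housing conditions.
3. Assay everything together, normalizing to total protein. Check that wild-type IL-18 falls steeply without microbes.
4. For each segment, test whether the mutant-minus-wild-type difference is larger in germ-free than in SPF rats.

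Claim increased maturation only if blots also show more cleaved IL-18, since your ELISA may detect precursor.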